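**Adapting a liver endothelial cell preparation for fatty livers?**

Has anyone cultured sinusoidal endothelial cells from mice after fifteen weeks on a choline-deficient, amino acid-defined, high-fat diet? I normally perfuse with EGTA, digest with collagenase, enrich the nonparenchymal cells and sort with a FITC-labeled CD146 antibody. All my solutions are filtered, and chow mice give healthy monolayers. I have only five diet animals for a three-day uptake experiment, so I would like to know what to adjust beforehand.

**Best answer:** Add 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin to your digestion, wash, gradient, staining and sorting buffers. Only the EGTA goes without. Preparations from these livers can be contaminated every time, even in hands that keep chow cultures clean. The likely source is gut bacteria already within the organ, which filtering your solutions cannot reach.

Use antibiotics in the medium too, since the treatment reduces bacteria without guaranteeing sterility. These are working doses from stellate cell isolation, so check on chow cells that they leave uptake intact, and give both groups the same treatment.

Begin with one diet mouse, one chow mouse and a well containing no cells, only buffers and medium. Look at them every day. Growth confined to the diet culture implicates the tissue, which you can follow up with liver 16S qPCR.

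Also replace FITC with a far-red label and run an unstained diet sample. These fibrotic livers contain easily damaged cells, apparently stellate cells, whose plentiful droplets fluoresce green and could put them in your endothelial gate.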